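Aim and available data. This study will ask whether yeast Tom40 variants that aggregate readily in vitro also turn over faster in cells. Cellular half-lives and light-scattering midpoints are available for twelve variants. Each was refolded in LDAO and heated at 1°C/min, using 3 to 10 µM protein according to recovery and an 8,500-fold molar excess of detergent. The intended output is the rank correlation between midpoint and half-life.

Analysis. The correlation will use midpoints remeasured at one protein concentration, detergent concentration and ramp. Existing values may favor well-recovered variants, because proportionally increasing detergent can more than offset increasing protein, despite abundant micelles.

As this behavior is not established for Tom40, we will first vary wild-type protein fivefold at constant LDAO, and both components eightfold at constant ratio. Both series are required because their trends may oppose each other. The common condition will use dilute, folded protein giving complete transitions, within the range where both trends are linear.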